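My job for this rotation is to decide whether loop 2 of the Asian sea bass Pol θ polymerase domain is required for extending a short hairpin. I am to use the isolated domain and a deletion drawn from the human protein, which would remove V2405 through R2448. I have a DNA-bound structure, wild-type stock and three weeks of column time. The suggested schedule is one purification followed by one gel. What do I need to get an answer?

I should book two more purifications. Checking the copied endpoints against the structure comes first, and this cut includes R2448, an arginine at the hinge that contacts the primer. Losing it cripples hairpin extension even though the loop body is dispensable, so my single gel would credit the wrong residues.

ΔP2402–P2441 removes only the interior, and ΔV2405–M2447 returns just the arginine. Each keeps about wild-type activity. A binding assay would be no shortcut, because the impaired enzyme can bind normally. I will titrate all three deletions against wild type before writing anything about the loop.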